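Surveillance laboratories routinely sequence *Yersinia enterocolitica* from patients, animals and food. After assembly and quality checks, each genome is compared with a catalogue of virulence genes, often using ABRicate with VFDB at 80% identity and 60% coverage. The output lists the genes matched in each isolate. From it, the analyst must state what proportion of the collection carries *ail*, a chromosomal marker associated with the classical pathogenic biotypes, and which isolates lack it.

An empty result supports absence only if the search could have found the gene. This screen can overlook *ail* in every *Y. enterocolitica* carrier, probably because the catalogued version belongs to another species and is too divergent. It still finds other virulence genes and *Y. pseudotuberculosis ail*, so neither serves as a control.

Begin by looking up the source species of your installed *ail* entry. Then perform the decisive test, which is to screen a known *Y. enterocolitica* carrier, such as a biotype 4 genome, with unchanged settings. If it gives no hit, record carriage as undetermined.

Confirm the calls by annotating the assemblies with Bakta and aligning candidates to *Y. enterocolitica* Ail. Use cutoffs that separate known carriers from non-carriers and exclude relatives such as OmpX. Revisit any negative genome containing *ystA* or virulence plasmid genes. Report the count with methods, database version, thresholds and control results.

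The failure is established for only one database version and one pair of thresholds, so let the control show whether your installation is affected.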